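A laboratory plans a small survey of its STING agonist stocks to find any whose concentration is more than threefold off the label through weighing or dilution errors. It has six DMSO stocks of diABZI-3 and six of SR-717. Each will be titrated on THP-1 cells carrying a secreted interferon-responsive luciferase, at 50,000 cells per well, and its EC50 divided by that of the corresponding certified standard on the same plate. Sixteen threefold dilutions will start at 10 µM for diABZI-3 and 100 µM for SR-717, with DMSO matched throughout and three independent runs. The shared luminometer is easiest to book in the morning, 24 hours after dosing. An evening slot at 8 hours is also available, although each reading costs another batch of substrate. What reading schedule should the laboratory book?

Your readout is a ratio between two preparations of the same molecule on the same plate, so the reading time matters only if it spoils the curves or affects stock and standard differently. Read very early and the cells are healthy, but little luciferase has been made and secreted. Read very late and you have plenty of signal, but feedback, cell death and background have had longer to reshape the response. For a secreted reporter at 50,000 THP-1 cells per well, 24 hours is ordinarily well within the useful window.

Could accumulation shift the apparent EC50 between 8 and 24 hours? It could, and perhaps differently for the two agonists. But a stock at one third of its labelled strength still behaves as its own standard diluted threefold, so its curve moves by one dilution step at either time. Kinetics would matter if you were ranking diABZI-3 against SR-717, whereas here they cancel.

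Strong STING activation can kill THP-1 cells, so the highest doses might bend downward by morning. That bend would also move with true concentration, and luciferase already secreted stays in the medium. It could complicate a fit, but should leave the rising part usable. Matched DMSO removes the solvent as a difference between curves.

Then there is whether the curves fit within your range. Sixteen threefold points span about 14 million fold, reaching roughly 0.7 pM for diABZI-3 and 7 pM for SR-717, so both should reach baseline. Typical diABZI potency is nanomolar, leaving ample room above it. SR-717 is tighter, with typical EC50 values of a few micromolar, but a threefold weak stock should still approach its plateau by 100 µM. One too weak to do so would be conspicuous anyway. Three independent runs should resolve a full dilution step, and although a stock right at the cutoff may be ambiguous, rereading the same wells would repeat their pipetting errors.

I am confident that the evening reading would cost substrate without improving your decisions. Book a single morning reading at 24 hours for each of the three runs.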